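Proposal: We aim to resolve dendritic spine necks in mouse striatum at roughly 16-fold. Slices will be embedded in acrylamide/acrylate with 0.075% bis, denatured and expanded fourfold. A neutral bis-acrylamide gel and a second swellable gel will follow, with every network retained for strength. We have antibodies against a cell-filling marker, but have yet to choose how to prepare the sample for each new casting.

Review: Retaining every network means that each becomes the vessel for the next reaction. Such a vessel isn't necessarily inert. Linking molecules that attached by only one end can still attach by the other, joining structures that were meant to be separate.

If your three gels become joined, they will probably rearrange less freely as they swell. Spine necks could be distorted or less well resolved, although the size of the effect depends on the recipe.

The free ends are vinyl groups on bis, and because they are bound to the gel, they need to be reacted away before new monomer is added. I suggest incubating the expanded first gel in 0.2% APS and 0.2% TEMED in pure water for 2.5 hours at 37 °C, gently agitated. Clear the initiator with 30 minutes in water at 37 °C and another 30 at room temperature. Then immunolabel, re-expand and cast the neutral gel. It brings vinyl groups of its own, so quench and wash again before the last casting. In a pilot, confirm that fluorescence survives this second quench, and compare neck continuity with an unquenched slice.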